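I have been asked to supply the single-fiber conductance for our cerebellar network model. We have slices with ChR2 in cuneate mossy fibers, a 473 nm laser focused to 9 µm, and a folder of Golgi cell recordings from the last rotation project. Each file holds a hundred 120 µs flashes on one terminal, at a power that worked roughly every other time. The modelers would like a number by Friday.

These sweeps come from a photocurrent that only just excites the terminal. The membrane probably creeps upward, admitting less calcium than an arriving spike would, so a success might be a single vesicle. Even after dropping failures, I could hand over just 40% or so of the real value.

I'll first look out to at least 10 ms for late, scattered events and compare their size with minis. Still, one power per terminal cannot show me where the response levels off, so I need new recordings.

For every terminal, I'll climb from ineffective flashes upward, 80–100 trials per energy, tracking failures, success size, latency and jitter. I want the first level where size and failures stop changing and onsets cluster tightly around 1–2 ms. That amplitude, divided by driving force, is my conductance. Early growth needn't mean a second fiber, though a later jump would worry me. To establish isolation, I'll check that moving about 9 µm loses the response.

The mechanism is inferred and other labs' findings vary, so I'll measure the shortfall here before assuming one.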